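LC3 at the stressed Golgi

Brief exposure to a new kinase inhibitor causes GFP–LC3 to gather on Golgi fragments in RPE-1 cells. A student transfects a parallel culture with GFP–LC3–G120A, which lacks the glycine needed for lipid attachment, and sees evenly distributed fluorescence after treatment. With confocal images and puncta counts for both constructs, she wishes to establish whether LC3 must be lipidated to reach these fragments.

A mutant that stays diffuse in wild-type cells can form puncta once all lipidation is removed, possibly because endogenous lipidated LC3 no longer takes precedence. How often drugs produce this pattern is unknown.

The student should therefore express each construct in parental cells and in ATG5 knockouts that lack LC3-II even after chloroquine, scoring inhibitor minus vehicle counts separately. Golgi recruitment of both constructs in knockouts shows that lipidation is unnecessary. A response confined to normal LC3 in parental cells supports a requirement, provided knockouts still produce the fragments.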